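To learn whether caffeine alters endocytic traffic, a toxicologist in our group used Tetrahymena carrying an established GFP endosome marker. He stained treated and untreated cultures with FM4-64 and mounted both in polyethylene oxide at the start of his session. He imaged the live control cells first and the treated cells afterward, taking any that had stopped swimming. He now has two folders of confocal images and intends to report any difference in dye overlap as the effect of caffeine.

An overlap score counts all dye above threshold, whichever compartment holds it. In immobilized Tetrahymena, that can include apparent multivesicular phagosomes, which become commoner as a slide sits, particularly in polyethylene oxide. His treated cells sat longer, so mounting could masquerade as a drug effect. Marker-free bodies holding a fraction f of the dye would multiply its score by 1 − f. That is a prediction, as the evidence for the artifact is only descriptive.

I recommend repeating the session with each sample labeled and mounted just before use. He should follow a spare slide to learn when large stained bodies with internal vesicles become frequent, and retire later slides before that age. With the green channel off, he should inspect each cell from top to bottom and accept only those with few or none, using one rule for both groups. Erasing the bodies from images is less safe, because other trafficking may be disturbed too.

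He should also plot overlap and rejections against mounting time. Bodies present immediately in treated cells alone may reflect caffeine and deserve reporting.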